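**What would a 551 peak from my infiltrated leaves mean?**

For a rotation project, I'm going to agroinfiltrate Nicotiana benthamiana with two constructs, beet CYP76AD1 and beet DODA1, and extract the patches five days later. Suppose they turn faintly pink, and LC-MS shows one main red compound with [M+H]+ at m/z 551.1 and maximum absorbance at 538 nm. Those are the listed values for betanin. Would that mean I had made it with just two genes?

**Best answer**

It would mean you had made a betacyanin, but expect it to be gomphrenin I. That is the main one these leaves accumulate with your two genes, along with variable amounts of betaxanthins and at most a trace of betanin. Gomphrenin I is betanidin's 6-O-glucoside, whereas betanin is the 5-O-glucoside. A leaf enzyme probably puts the sugar there. Both compounds give 551.1 and 538 nm, so your numbers cannot choose between them.

Retention time can. Get standards of both and run them beside your extract on an RP18 column, using 2–22% acetonitrile in 0.1% formic acid over 20 minutes at 0.6 ml/min. Also infiltrate some control patches with your two genes plus the betanidin 5-O-glucosyltransferase Db5GT. These will make betanin, in much larger amounts.

Your two-gene peak should line up with gomphrenin I and separate from the control's peak. If it seems to match betanin, make sure the standards really separate on your column before believing it. Name the pigment after the standard it matches, and if your project needs betanin, add Db5GT.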